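"The drug has eliminated all those cells," you might say, looking at nuclear counts after a high dose of FDI-6. Yet stain the cell bodies and many of the missing are still there. Their nuclei no longer show with the DNA dye, and we don't know why.

You could make the same mistake with mouse blood stem cells. Early in inflammation they dial down a marker called CD201, so counting by that marker announces a depletion that hasn't happened. Each treatment changes who gets measured.

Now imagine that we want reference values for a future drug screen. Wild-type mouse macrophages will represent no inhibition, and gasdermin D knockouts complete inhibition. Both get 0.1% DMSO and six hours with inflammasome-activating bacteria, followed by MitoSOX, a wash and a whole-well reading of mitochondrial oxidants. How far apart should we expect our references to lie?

Ask whether both groups will be equally represented at the end. When reacting takes cells out of view, your number mixes the size of the reaction with how many remain visible. Our wild types burst, and our knockouts largely don't. Expect the references to lie misleadingly close, perhaps overlapping. You might abandon the screen, believing that even perfect inhibition does nothing to oxidants.

And notice that these cells really are destroyed, so relabelling won't help. We need glycine, which happens to stop the bursting while letting gasdermin pores operate. Run both references, with uninfected controls, in the presence and absence of 5 mM glycine. Supply it an hour ahead of the bacteria and right through the reading. Check that wild-type leakage of lactate dehydrogenase drops to knockout levels, and then measure how far the protected wild types rise above the knockouts.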